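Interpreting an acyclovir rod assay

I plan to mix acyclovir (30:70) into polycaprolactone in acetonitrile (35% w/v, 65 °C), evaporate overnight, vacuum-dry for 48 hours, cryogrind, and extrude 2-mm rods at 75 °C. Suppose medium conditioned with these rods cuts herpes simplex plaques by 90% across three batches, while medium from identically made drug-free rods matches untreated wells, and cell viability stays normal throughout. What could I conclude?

You could conclude that the rods release biologically active acyclovir, reproducibly across three batches, in amounts sufficient to cut plaques by 90% without detectable toxicity under these conditions.

Residual acetonitrile is the natural alternative to consider, but it is volatile, and overnight evaporation, 48 hours under vacuum, grinding and warm extrusion should leave only traces, which the medium then dilutes. To explain the result, a residue would have to suppress the virus strongly, spare the cells and come only from the loaded rods. Your drug-free rods went through the same processing and had no effect, while normal viability argues against plaques being lost because the cells were damaged.

The result also makes chemical sense. Acyclovir is stable at 65–75 °C and inhibits herpes simplex at roughly microgram-per-millilitre concentrations or below, so a rod with 30% loading needs to release very little to work. The drug has survived fabrication, leaves the polymer and accounts for the antiviral effect over the conditioning period you tested.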